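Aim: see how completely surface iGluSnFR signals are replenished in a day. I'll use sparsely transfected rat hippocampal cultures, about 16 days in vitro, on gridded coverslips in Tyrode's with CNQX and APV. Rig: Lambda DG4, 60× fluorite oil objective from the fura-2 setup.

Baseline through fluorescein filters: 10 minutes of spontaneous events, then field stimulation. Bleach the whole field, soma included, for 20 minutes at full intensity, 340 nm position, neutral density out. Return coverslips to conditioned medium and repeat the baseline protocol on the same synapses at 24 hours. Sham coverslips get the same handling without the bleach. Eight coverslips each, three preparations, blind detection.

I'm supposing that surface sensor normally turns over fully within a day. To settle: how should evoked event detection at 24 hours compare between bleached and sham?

The 340 nm position delivers ultraviolet, which iGluSnFR absorbs poorly and this objective transmits well. Could the neurons tolerate it? A milliwatt or so across this field is roughly 1 W/cm², giving around 1,000 J/cm² in 20 minutes. Tens of J/cm² can injure or kill cultured cells, and the soma is exposed. Shams share none of this, and CNQX and APV won't prevent photochemical damage.

I should instead bleach near 480 nm, as briefly as possible, and check viability and release independently.

As written, expect dead or badly injured neurons at 24 hours, with evoked detection far below sham and probably absent, even if the sensor normally turns over completely.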